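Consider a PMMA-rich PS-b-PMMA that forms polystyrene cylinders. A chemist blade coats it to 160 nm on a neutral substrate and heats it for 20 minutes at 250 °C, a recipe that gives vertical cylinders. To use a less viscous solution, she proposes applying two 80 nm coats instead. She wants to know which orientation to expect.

Equal thickness does not guarantee equal orientation, and these cylinders can lie horizontally in a double coat. Each layer seems to order before the two merge, selecting a structure that withstands long heating. The chemist should confirm that the coat thicknesses add, examine an annealed 80 nm film, and ask how two such layers would join. That prediction is provisional, because the mechanism is inferred and a buried boundary differs from a free surface. Cross-sections of identically annealed single and double coats should decide whether she switches.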